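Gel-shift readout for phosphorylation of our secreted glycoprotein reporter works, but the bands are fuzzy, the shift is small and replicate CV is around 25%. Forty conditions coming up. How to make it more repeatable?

Remove the N-glycans before running the gel, since glycan heterogeneity is the likeliest source of the fuzziness and makes a small shift hard to measure.

1. Collect in serum-free medium for a fixed time at matched cell density. Denature, add NP-40 to 1%, and digest with PNGase F from one master mix for 2 hours at 37 °C. If bands stay fuzzy, add sialidase and O-glycosidase.

2. Widen the shift with a longer run on a fixed-percentage gel. If that is insufficient, try 25 to 50 µM Phos-tag, keeping EDTA out of samples and washing the gel in EDTA before transfer.

3. Report shifted signal divided by total reporter in each lane, which cancels loading differences. Use unsaturated fluorescent detection and fixed background rules.

4. Put a phosphatase-treated control and an aliquot of one pooled reference on every gel. Randomise conditions, with three biological replicates on different gels.

Before the forty, process one sample six times across two gels, aiming for a CV of about 10%. If that is tight but biological replicates still scatter, the cultures are responsible, and a stable line should help if you currently transfect. If the bands never resolve, switch to a capture ELISA for phosphorylated and total reporter, provided a suitable phospho-specific antibody exists.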